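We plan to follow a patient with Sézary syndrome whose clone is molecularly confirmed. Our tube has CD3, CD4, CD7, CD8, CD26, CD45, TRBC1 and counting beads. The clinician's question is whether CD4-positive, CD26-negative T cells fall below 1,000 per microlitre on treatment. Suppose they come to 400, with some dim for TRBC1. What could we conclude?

Most people would worry that treatment shifts the other lymphocytes and distorts percentages, but your beads give an absolute count.

The detail that made me pause is the faint signal from a stain that sees only one of two possible forms. Such a signal identifies neither form. With TRBC1 alone, dim subsets are a common, unexplained artefact, found in people without T-cell malignancy too, and they mislead when offered as evidence of a clone.

You may well have that artefact, but follow it through your calculation. Cells enter the count by CD3, CD4 and CD26. Whether their TRBC1 is bright, dim or negative, the total is the same, and the diagnosis already rests on molecular evidence.

So you could conclude that the count is below the clinician's threshold. Report 400 CD4-positive, CD26-negative T cells per microlitre in the usual way. This question needs no further staining.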